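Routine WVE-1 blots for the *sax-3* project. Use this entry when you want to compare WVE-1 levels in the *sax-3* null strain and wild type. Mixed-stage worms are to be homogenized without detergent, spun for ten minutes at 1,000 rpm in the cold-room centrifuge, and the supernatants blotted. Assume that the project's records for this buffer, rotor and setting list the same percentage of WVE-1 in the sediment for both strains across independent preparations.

1. Clear the homogenates as usual. Clearing distorts comparisons when genotypes lose different shares of WVE-1 to the pellet, as *unc-40* and wild type do. Your strains have equal measured shares, so the loss cancels in the ratio.
2. Keep the recorded buffer, speed and time, because that equality applies to these settings.
3. Blot the supernatants and normalize to your usual loading control to correct for loading differences. Extra pellet lanes are unnecessary.
4. Divide the mutant signal by the wild-type signal and report that as the relative WVE-1 level.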